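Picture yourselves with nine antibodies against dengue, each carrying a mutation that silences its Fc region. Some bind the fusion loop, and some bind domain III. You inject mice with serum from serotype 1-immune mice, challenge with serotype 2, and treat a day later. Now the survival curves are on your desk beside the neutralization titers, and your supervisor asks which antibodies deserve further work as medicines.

Most of you would keep whichever saved the mice. But what was each antibody up against? It apparently has to compete with the enhancing antibodies, and you supplied a mouse's repertoire. Supply a person's, and a loser may become a protector.

So collect sera from at least two people who have had dengue once, with a serotype other than 2. Pilot each serum's dose in mice, repeat the treatment experiment with nonbinding and known protective controls, and make your cuts from those results. Mouse serum becomes a harsh tiebreaker.

Could neutralization tell you the answer? Within one epitope class it helps, but your panel spans several. Instead, find the dilution at which each serum enhances K562 infection most. Mix virus with that serum, add the candidate, then add cells. At 48 hours, divide the percentage infected by the percentage with serum alone. Below roughly 0.5 at 1,000 ng/mL, you can tentatively expect protection.

That threshold rests on little evidence, so check it against your animals. Remember, too, that human serum may just be easier to beat, and neither model has been validated against patient outcomes.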